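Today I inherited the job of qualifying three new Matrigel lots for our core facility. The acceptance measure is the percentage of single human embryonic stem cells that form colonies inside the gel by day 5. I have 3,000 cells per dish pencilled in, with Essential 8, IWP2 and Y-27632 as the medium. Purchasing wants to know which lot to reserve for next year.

I could reject good gel because my medium lets the cells die. E8 has no albumin, and ROCK inhibition by itself leaves lone cells in Matrigel poorly protected. For the first 24 hours, every lot therefore gets 100 mg serum albumin per 10 mL medium alongside 10 µM Y-27632, with IWP2 as usual. I expect roughly the survival that 10% CloneR would give. Support for this is thin and labs disagree, so I'll check on our current lot first, running the two additives separately and combined against CloneR, three dishes each.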